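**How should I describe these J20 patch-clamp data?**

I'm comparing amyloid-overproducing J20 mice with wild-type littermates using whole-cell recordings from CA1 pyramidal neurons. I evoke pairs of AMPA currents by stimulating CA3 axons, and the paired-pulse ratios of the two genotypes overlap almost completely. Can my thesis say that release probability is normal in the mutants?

**Best answer**

Those recordings alone can't support that claim. With amyloid present, release may differ even when the ratios agree. Test it by comparing stimulus-evoked pHluorin signals or FM1-43 dye loss between littermates, since neither depends on postsynaptic receptors.

Don't assume a direction. Release can go up in J20 mice and down in APP/PS1 or 5xFAD mice, much as low and high oligomer doses can have opposite effects.

Voltage clamp still uses AMPA receptors as the detector. If amyloid leaves them partly desensitized at rest, the ratio could be biased upward, canceling the fall expected from extra release. Treat that as an unreplicated hypothesis. Even the contribution of desensitization to ordinary ratios varies between labs, so find out what happens on your rig.

As a backup to imaging, give both genotypes 100 µM cyclothiazide for equal times, waiting at least 10 minutes. Include time-matched recordings without it. Collect pairs at intervals including 25 and 50 ms, and divide the mean second response by the mean first. If the drug doesn't raise the wild-type ratio, your data don't support the desensitization account.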